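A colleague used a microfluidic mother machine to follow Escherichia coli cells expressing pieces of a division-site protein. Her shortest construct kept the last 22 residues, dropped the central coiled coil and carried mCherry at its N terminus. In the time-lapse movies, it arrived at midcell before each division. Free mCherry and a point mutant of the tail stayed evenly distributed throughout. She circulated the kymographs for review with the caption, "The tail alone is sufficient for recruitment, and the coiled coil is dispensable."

Repeat the movies with the tail on a strictly monomeric fluorescent protein, alongside dimerizing point mutants of that same protein. Although called monomeric, mCherry appears to self-associate weakly in bacteria, so it could be pairing the tails in place of the coiled coil. Her controls would be diffuse either way, because each lacks a working tail. Following more generations cannot separate these explanations.

1. Fuse the tail to superfolder GFP with lysine or arginine at position 206. Check the plasmid, since the original has valine there.
2. Make two dimerizing versions, one with alanine at 206 and one with N149Y. Keep the N-terminal placement and linker identical. Agreement between them argues against a quirk of one mutation.
3. Load strains expressing each free tag, plus the full-length protein with the monomeric tag, which should reach midcell unaided.
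4. Confirm that the fusions are intact and similarly abundant, because weak association rises with concentration. At a comparable cell-cycle stage, divide cells with midcell signal by all fluorescent cells, scoring about 100 from each of three cultures.

If the monomeric fusion is recruited, the tail needs no added dimerizer, although it might pair by itself. If only the dimerizing fusions are recruited and the free tags are diffuse, the caption should say "sufficient when dimerized." She can check that by adding a leucine zipper to the monomeric fusion and looking for rescue. If only mCherry works, the result is tag-dependent and its cause is unknown.

The evidence for this artifact is narrow, with pairing inferred from tag behavior, so her caption may yet prove right. For now, she should leave the dimerization requirement open. Even a successful rescue would not establish the native protein's oligomeric state, and whether the tail supports division needs its own assay.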